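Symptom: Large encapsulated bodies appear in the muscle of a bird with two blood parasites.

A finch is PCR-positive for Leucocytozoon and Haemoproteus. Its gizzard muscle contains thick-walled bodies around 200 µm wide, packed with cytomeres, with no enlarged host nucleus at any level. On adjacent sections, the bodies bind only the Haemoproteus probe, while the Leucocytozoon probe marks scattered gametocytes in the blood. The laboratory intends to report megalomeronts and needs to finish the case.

Likely explanation: These are Haemoproteus megalomeronts, and routine reporting is appropriate.

A missing central body, meaning a greatly enlarged host nucleus, raises concern when a large structure belongs to Leucocytozoon. Small meronts of that genus can fill a vessel, whose wall then passes for a capsule. Such a case needs smooth muscle actin staining, read alongside evidence of a lining, enclosed erythrocytes and vascular branches.

Here the bodies bind only the Haemoproteus probe. Megalomeronts of that genus normally lack a central body, so its absence needs no further explanation. The labeled gametocytes show that the Leucocytozoon probe worked and account for that PCR result. The coinfection gives no reason to order actin staining.

Action: Complete the case with the existing slides.

1. Review the hybridization controls as for any run, and record which probe was applied to each section.
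2. Align the probe slides with the H&E slide using tissue landmarks, and photograph the same body on each. This documents the genus of the structure itself, which PCR on a tissue extract cannot do.
3. Assign the stage from the usual morphology, describing the size, wall, cytomeres and any merozoites. Probe binding supplies only the identity.
4. Number the bodies across levels to avoid counting any twice, and measure each at its broadest profile.
5. Examine the surrounding muscle for necrosis, bleeding and inflammation, and note any broken walls.
6. Report "Haemoproteus megalomeronts in gizzard muscle," followed by their number, dimensions and associated lesions. List the Leucocytozoon gametocytes separately as a concurrent infection.

If another block later reveals a large body that binds the Leucocytozoon probe, assess that body on its own features.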